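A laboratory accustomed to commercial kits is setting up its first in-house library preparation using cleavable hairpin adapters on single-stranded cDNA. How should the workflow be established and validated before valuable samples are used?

Validate each step on a synthetic cDNA first, then run the whole workflow on expendable RNA alongside your usual kit.

Order a 5′-phosphorylated, 3′-blocked hairpin with uracil in the stem and a random overhang. Ligate it to a fluorescent test oligo with randomised 3′ bases, starting with tenfold excess adapter, T4 DNA ligase and 15 to 20% PEG. Column-purify first, even if your kit adds USER directly, since Thermolabile USER II can cut poorly in heat-inactivated ligation mix. Digest in fresh buffer for 15 to 30 minutes at 37°C and purify again. On denaturing gels, aim for over 70% ligation and near-complete cleavage of the ligated product, as free adapter can mislead. Measure recovery after every cleanup.

Next, prepare triplicates at and below your intended input, with no-RT, no-ligase and no-input controls. Choose cycles by qPCR, looking for controls at least five cycles later. If dimers dominate, remove leftover RT primer more thoroughly.

Sequence shallowly to check mapping, duplication and end bias, then fix the protocol and aliquot the tested reagents.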